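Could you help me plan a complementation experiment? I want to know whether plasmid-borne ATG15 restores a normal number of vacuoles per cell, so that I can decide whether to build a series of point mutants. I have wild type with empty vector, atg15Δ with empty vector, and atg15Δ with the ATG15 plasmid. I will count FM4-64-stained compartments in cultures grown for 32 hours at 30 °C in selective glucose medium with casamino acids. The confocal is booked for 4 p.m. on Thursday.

Establish a chase time for each of the three strains before Thursday, because your rescue result depends on it. Your cells should be in early stationary phase, when FM4-64 moves slowly through endosomes to the vacuole. Wild type needs roughly 3 hours, against half an hour in log phase, and atg15Δ often still has dye on the way at 3 hours. You could count those puncta as extra vacuoles, and a plasmid that simply restored dye delivery would seem to cure fragmentation.

1. Confirm from growth curves that all three strains are entering stationary phase at 32 hours.
2. Clear some of each culture of cells, and use that medium for staining, washing and chasing. This is a precaution, as fresh medium can inhibit internalization of vacuolar membrane proteins.
3. On practice cultures, give 2 µM FM4-64 for 5 minutes, wash, and examine after 3, 4 and 5 hours at 30 °C. Do not assume that the complemented strain behaves like wild type.
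4. Record what fraction of cells show clear rims, verified in transmitted light, and what fraction retain puncta or surface stain. Adopt the shortest dependable chase for each strain. The suggested times have only qualitative support, and even 5 hours may fail in the deletion.
5. Count back from your booking so that culture ages match. A 3-hour chase starts at 1 p.m., and a 5-hour chase starts at 11 a.m. Run additional wild type at the longest chase to see whether the wait itself changes the count.
6. If the deletion remains partly labelled, report that fraction and count vacuoles in all strains by transmitted light or an independent marker. Validate any protein marker, since many vacuolar membrane proteins enter the lumen at this age.

Build the point mutants for this assay only if the defect and its rescue hold for verified vacuoles.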